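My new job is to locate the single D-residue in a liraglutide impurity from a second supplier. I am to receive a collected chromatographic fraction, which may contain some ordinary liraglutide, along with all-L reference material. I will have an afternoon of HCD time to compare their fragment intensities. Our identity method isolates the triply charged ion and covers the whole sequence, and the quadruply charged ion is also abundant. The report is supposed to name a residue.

Copying the identity method is tempting, but it would waste the afternoon. Liraglutide's 3+ precursor gives all those fragments without revealing where the D-residue sits. I need 4+, where a single central D-residue raises nearby doubly charged y ions. The reason the two charges differ is unknown, but the choice is clear.

Normalised collision energies of 15–30% work for this ion. I will start at 20% and tune for contrast with the reference, since the brightest spectrum may not be the most informative. If I can borrow a known central epimer, I will tune on that and check that our instrument shows the marker, because transfer between instruments is not established.

I will take 20 repeat spectra per sample, plus a separate all-L run to see what changes without any inversion. Then I will match b and y ions within 10 ppm, keep their charges apart, and divide each intensity by the total for all matched fragments. After subtracting the reference values, I will t-test the differences and plot them along the sequence. The doubly charged y ions are the ones to read, because b ions and triply charged y ions do not mark the site.

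With 31 residues, y(n) reports cleavage after residue 31 − n. If y(14) were to gain significantly, my first candidates would be residues 17 and 16. That offset comes from only a few known sites, so I would need both synthetic epimers for confirmation.

What if the plot is flat? Markers appear for sites within positions 11–21, but positions 1, 2, 6, 9 and 30 give no clear ones. Ordinary liraglutide in my fraction will also weaken the marker, and I cannot count on detecting traces. I would write "site not located" and turn to another method.

I am booking 4+, and I will name a residue only when a standard confirms it.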